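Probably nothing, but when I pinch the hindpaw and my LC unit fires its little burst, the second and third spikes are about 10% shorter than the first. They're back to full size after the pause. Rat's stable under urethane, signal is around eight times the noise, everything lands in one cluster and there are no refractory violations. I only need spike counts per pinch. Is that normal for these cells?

Yes, that's normal for LC cells. At short intervals, sodium channels haven't fully recovered from the previous spike, so the next ones are a little smaller. Recovery after the pause is just what you'd expect, and with your signal and clean cluster you can count them all as one unit.

Just keep the detection threshold comfortably below the smallest spike, around half to 60% of full height, and carry on. Use a fixed counting window for each pinch, since a longer one starts to include the pause and recovery.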